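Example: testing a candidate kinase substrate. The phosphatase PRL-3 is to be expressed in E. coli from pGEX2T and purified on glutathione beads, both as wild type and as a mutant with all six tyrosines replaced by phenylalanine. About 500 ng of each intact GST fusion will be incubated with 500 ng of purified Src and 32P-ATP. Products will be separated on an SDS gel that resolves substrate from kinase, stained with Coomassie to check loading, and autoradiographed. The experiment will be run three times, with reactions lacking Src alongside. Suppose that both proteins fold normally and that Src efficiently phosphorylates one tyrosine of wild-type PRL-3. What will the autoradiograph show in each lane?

The film will show any protein that keeps labelled phosphate, assuming the ATP is gamma-labelled, so I need to account for everything in the tube. Src phosphorylates itself and runs near 60 kDa if it is full length and untagged. The fusion is about 26 kDa of GST plus 20 kDa of PRL-3, or roughly 46 kDa, and the gel separates the two.

My first concern is that the mutant still carries the tyrosines of GST. If Src labelled those well, both fusions would give bands, and 500 ng is a generous amount of kinase. But folded GST is generally a poor Src substrate, which is why it serves routinely as a carrier and negative control in these assays. To hide the difference, its labelling would have to approach that of an efficiently used PRL-3 site. With both proteins folded normally, I expect faint background at most, and a GST-only reaction would identify it.

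I also wonder whether PRL-3, being a phosphatase, could remove its own label. It would have to do so about as fast as Src adds it. PRL-3 has very slow catalytic turnover in vitro, while Src is abundant here and continuously supplied with ATP, so that is unlikely to erase the signal.

I therefore expect wild type plus Src to show a strong band at about 46 kDa, along with the autophosphorylated Src band. The mutant plus Src should show the Src band and little or nothing at 46 kDa. Both lanes without Src should be blank, since PRL-3 is not a kinase and the bacterial preparations should contribute no appreciable kinase activity. Coomassie should show similar amounts of fusion in all four lanes. That pattern would support direct tyrosine phosphorylation of PRL-3 by Src in vitro, although identifying the residue would take single-site mutants or mass spectrometry.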